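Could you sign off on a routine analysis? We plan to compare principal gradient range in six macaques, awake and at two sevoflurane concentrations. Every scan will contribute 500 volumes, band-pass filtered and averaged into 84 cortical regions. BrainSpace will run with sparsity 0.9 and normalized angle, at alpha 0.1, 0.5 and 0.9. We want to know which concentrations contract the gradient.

Unequal scan length would be a natural worry, but you have 500 volumes throughout.

What catches my eye is that all three variants share the same early filtering. Varying a late step cannot restore information removed before it, so the variants may agree and all be insensitive.

Your shared steps keep roughly eight connections per region and narrow the spread of affinities. Probably for that reason, they can miss real contraction, and you might call an active concentration ineffective. Alpha makes little difference here, whereas cosine or denser matrices can expose the effect, on the small amount of evidence available.

Make one revision before running. Fix alpha at 0.5, declare cosine at sparsity 0.9 your primary analysis, and add normalized angle at sparsity 0.9, 0.5 and 0.1, meaning 10%, 50% and 90% density. If any affinity graph is disconnected, increase density for every scan. Test concentrations within each setting, and report every standardized effect size.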